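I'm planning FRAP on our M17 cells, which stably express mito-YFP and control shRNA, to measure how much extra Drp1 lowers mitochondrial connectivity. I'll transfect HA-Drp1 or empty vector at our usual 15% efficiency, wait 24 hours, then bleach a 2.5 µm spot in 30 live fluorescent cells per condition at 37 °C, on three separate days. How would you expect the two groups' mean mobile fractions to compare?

I'd expect a cell with extra Drp1 to have more divided mitochondria, leaving less unbleached YFP connected to the spot and giving a lower mobile fraction. So what actually differs between the cells chosen from the two dishes?

Both groups experience the transfection reagent, which can itself fragment mitochondria a little. With matched DNA amounts, that should largely cancel against empty vector, and at 24 hours it is unlikely to be severe enough to hide further fission.

What doesn't cancel is the presence of untransfected cells. The mito-YFP is stable, so every cell is fluorescent whether or not it took up plasmid, and the HA tag is invisible in live cells. An untransfected cell is a perfectly good control in the vector dish, but in the Drp1 dish it is a control counted as treated. At 15% efficiency, I get only four or five expressing cells among each 30, and I would need most of them to be expressing for the mean to reflect the effect.

As a rough illustration, if Drp1 lowered the mobile fraction from 0.60 to 0.30, the Drp1 dish would average 0.85 × 0.60 + 0.15 × 0.30, or about 0.555. That gap could easily disappear into cell and day variation. Three days of data would only estimate the diluted difference more precisely, and choosing cells that look fragmented would select on the outcome.

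I therefore expect nearly equal means, with the Drp1 group lower by only about 15% of the true effect and probably not convincingly different. I'd cotransfect a red marker such as mCherry in both conditions, with Drp1 or empty vector in several-fold excess, and bleach only red cells. Anti-HA staining of a parallel dish would confirm that the marker identifies cells expressing the extra Drp1.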